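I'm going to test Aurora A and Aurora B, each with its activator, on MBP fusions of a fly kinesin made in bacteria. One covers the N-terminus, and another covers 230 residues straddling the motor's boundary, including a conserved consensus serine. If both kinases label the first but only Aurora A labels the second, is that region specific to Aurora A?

That inference rests on a halfway construct, and halfway changes can block what more drastic ones permit. Mutating a few clustered serines, for example, can trap a protein in a complex, whereas mutating them all frees it, probably by loosening its grip.

Your mechanism would differ, but the bisected motor might misfold and hide an Aurora B site, creating false specificity. Such a fragment can accept phosphate from Aurora A and none detectably from Aurora B, even though Aurora B efficiently labels a shorter piece.

Before claiming specificity, test both kinases on a soluble piece of about 120 residues surrounding the serine, and shift the boundaries if it fails. If Aurora B labels it, verify the residue and keep it for mutagenesis, regardless of a stronger N-terminal signal.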